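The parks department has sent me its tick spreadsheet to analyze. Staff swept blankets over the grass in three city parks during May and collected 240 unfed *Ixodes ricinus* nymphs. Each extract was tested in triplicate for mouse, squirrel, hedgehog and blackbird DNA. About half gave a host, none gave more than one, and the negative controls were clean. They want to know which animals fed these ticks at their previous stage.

The natural first move is to assign each detected host to the tick's most recent meal. Is there any reason not to here?

That reading fails for questing adults. They have fed twice, and larval host DNA can outlast two molts, turning up about as often as nymphal host DNA and sometimes without it. One host in an adult could belong to either stage, and two could both be real. Reports of this carryover are mixed, so for adults I would check the assay on ticks reared on two known bloods.

But this spreadsheet contains only unfed nymphs. They have had one meal, as larvae, and there is no earlier meal to confuse it with. The usual reading is right.

I will record every detection as a larval host, counting it once per tick across the triplicates. For each park, I will divide each host's detections by all host detections and report shares of detected larval meals, with the detection rate alongside. No adjustment for an older meal is needed.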